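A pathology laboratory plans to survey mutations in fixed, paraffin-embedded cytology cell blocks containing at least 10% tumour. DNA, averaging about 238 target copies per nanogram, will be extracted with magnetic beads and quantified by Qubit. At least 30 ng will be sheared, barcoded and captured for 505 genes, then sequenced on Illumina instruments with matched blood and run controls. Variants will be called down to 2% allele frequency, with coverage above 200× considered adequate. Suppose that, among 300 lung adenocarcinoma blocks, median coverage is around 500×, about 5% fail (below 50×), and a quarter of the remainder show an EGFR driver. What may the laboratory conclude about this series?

Sequencing depth ultimately depends on how many distinct DNA molecules survive into the library, whereas Qubit measures double-stranded mass whether or not it is usable. Fixed cells could therefore meet the 30 ng minimum yet supply too few templates. Here, however, 238 copies per nanogram is close to the roughly 300 expected of intact human DNA, and 30 ng provides about 7,100 copies of each locus. Reaching 500× unique coverage requires about 7% recovery, 200× about 3%, and 50× under 1%, all realistic for capture libraries. A sample would need to be roughly ten times worse than the median to fail. Some badly preserved blocks will be, but the 5% failure rate already counts them and gives no sign of a general shortage.

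True mutations could also be hidden by dilution with normal cells. At 10% tumour, a clonal heterozygous driver sits near 5% allele frequency, giving about 25 mutant reads at 500× and 10 at 200×. Samples between 50× and 200× passed the failure cutoff without reaching adequacy, so their negative results are less secure. Only those that also have low tumour content are at much risk, which should lower the overall frequency only slightly.

If no EGFR drivers were present, fixation damage could still produce scattered, low-frequency C-to-T changes. It would not produce recurrent exon 19 deletions or the T-to-G change behind L858R, which make up most EGFR drivers. Matched blood excludes germline variants, and run controls guard against contamination, so artefact cannot plausibly explain a quarter of cases.

The laboratory may conclude that cell blocks meeting its tumour and DNA criteria are suitable for this assay, with about 95% yielding results, and that about 25% of those, roughly 71 of 285, carry an EGFR driver. That frequency is plausible for lung adenocarcinoma and applies to this selected series. Negative results below 200× should be reported as limited, but nothing here calls for raising the 30 ng minimum.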